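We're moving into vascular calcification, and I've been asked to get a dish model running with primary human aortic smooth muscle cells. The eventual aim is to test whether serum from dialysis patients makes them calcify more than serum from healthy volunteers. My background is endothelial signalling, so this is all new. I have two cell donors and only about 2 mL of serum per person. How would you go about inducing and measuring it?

I'd induce calcification with raised phosphate and measure deposited calcium. Grow cells at passages 4 to 7 to confluence in 96-well plates, then switch to DMEM with 10% serum and 2.5 mM total phosphate, counting the roughly 0.9 mM already present. Feed every two to three days for seven to ten days. Inorganic phosphate is preferable to beta-glycerophosphate, which depends on alkaline phosphatase activity.

First, pilot 2, 2.5 and 3 mM phosphate in both donors using pooled human serum, and choose a dose giving modest calcification. If nothing happens, raise calcium to about 2.4 mM. Add the stocks separately to avoid precipitation.

Then use each person's serum at 10%. At 100 µL per well, four wells, two donors and four feeds consume 320 µL, leaving plenty for repeats. Include normal-phosphate, cell-free and pooled-serum controls on each plate.

Rinse gently with calcium-free saline, extract overnight in 0.6 M HCl and run an o-cresolphthalein calcium assay. Normalise to BCA protein after dissolving the layer in NaOH/SDS. Use spare wells for alizarin red and viability, since dying cells calcify.

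Collect serum before dialysis and heparin, freeze it in single-use aliquots, and measure its calcium and phosphate. Match the groups for age and treat each person as one replicate, comparing within each cell donor.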